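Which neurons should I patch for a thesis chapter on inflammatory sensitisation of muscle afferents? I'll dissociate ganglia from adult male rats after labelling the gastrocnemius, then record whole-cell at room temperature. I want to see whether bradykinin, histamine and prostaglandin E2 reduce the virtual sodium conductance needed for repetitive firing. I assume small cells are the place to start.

Go above 30 µm unless the chapter is specifically about C-fibre nociceptors. That cocktail removes about half to two-thirds of the conductance requirement in medium–large afferents. Small ones lose a third or less, which is easy to overlook.

Pick transient spikers. At −65 mV, find rheobase and raise the conductance until a 2 s step there evokes over three spikes, then divide by capacitance. Repeat during exposure, resetting the voltage and finding the new rheobase. Some thresholds can reach zero, so keep those cells and report the absolute decrease.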